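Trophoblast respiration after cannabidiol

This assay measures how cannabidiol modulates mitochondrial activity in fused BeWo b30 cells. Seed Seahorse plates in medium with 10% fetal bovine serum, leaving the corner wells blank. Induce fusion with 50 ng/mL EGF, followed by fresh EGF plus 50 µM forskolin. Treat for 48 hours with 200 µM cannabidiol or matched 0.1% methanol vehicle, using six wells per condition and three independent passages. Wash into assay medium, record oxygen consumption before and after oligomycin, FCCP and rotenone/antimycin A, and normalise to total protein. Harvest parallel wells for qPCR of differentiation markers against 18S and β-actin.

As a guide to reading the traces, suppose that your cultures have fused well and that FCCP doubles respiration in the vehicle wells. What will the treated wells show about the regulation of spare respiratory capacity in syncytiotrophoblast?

Spare capacity reflects regulation only if the cells survive treatment. Cannabidiol commonly kills cultured cells at a few tens of micromolar, and binding to 10% serum is unlikely to protect them from 200 µM for 48 hours. Most cells will probably die and wash away. Normalising to the remaining protein cannot correct for this, and the qPCR will be equally compromised. Run a dose series, roughly 1–20 µM, with cell counts and LDH release to find a tolerated exposure. As written, the treated wells should show very low oxygen consumption and little FCCP response, reflecting toxicity and revealing essentially nothing about how spare capacity is regulated.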